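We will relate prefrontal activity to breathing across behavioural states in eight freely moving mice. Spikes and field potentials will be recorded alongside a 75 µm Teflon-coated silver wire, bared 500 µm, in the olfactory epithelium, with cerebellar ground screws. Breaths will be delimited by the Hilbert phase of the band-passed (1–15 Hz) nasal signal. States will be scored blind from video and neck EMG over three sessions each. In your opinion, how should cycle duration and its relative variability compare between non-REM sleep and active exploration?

Using the same wire in each mouse cancels placement differences, but it doesn't automatically cancel errors that depend on state. Sleep breaths are gentler, and their harmonics fall inside your passband, so a weak or notched waveform could gain extra Hilbert cycles and make sleep look faster and less regular. Erasing the duration difference would require splitting nearly every breath into two or three. Variability is more sensitive, but an epithelial wire normally gives a clear dominant deflection per breath, and simple asymmetry distorts phase within a cycle without changing its length. Overlaying boundaries on some raw sleep traces would reveal any troublesome splitting.

Exploration has different errors, because movement adds artefacts and the fastest sniffs approach your 15 Hz cutoff. Most sniffing is at roughly 8–12 Hz, though, so occasional missed cycles should alter the tails of the distribution without reversing the comparison.

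There is also the denominator. A fixed timing error is a larger fraction of a short cycle, so it won't cancel in the coefficient of variation. As a rough illustration, 10 ms of error in duration is 8% of a 120 ms sniff and 3% of a 350 ms sleep breath. That is small beside the real variation as an exploring mouse switches between sniff bouts and slower breathing.

I would expect cycles to be clearly longer and relatively less variable in non-REM sleep, when breathing is under steady automatic control. Rough values are 250–450 ms with a coefficient of variation of 0.1–0.25 asleep, against 90–180 ms and 0.3–0.5 during exploration. Calculate this across whole exploration epochs, since an isolated sniff bout can be very regular. The absolute standard deviations may be similar even though relative variability differs substantially.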